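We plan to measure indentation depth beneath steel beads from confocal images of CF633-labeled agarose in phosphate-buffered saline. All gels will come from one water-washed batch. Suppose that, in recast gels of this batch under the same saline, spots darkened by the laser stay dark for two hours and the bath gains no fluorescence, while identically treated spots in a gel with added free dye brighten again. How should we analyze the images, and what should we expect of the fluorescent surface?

We expect the fluorescent boundary to follow the gel surface, and we will locate it directly from the images.

That reading can fail when labeled agarose retains unbound dye, which can move into the bath independently of the polymer. Even a very water-soluble dye such as CF633 can outlast an overnight soak, so washing history alone would not justify it. This batch, however, shows no recovery after photobleaching and no leaching in the working medium. The recovering control establishes that the microscope would reveal mobile dye. The water wash is therefore sufficient, and purification with DMSO and acetone is unnecessary.

For each bead, we will collect a stack that includes the dimple and the flat gel around it. We will place the surface at the height where intensity is halfway between the bath and gel values, fit a plane to the undisturbed region, and measure the deepest point below that plane. Depths will be summarized for each independently cast gel.

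We will use the batch as it is and proceed with the usual surface analysis.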